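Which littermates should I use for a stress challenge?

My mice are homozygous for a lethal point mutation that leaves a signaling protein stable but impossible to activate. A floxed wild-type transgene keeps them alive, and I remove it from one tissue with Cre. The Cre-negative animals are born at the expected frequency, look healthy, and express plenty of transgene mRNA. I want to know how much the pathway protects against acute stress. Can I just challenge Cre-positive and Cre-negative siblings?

Add heterozygous transgene carriers, with and without Cre, and make the Cre-negative heterozygotes your default control. They have an endogenous wild-type allele.

Your Cre-negative homozygotes may be partial loss-of-function mutants. Abundant mRNA can yield little extra protein, which must then compete with the mutant form. That may suffice for development yet fail lethally under stress. If both of your groups are impaired, their difference understates the pathway's importance.

Measure total protein in your tissue as a fold change, R, over animals without the transgene. The wild-type share in homozygotes is roughly (R − 1)/R, assuming mutant protein abundance is unchanged. A share below a heterozygote's nominal half is a warning.

Then pilot all four genotypes for the full planned duration, with frequent monitoring and humane endpoints, because partial rescue may only postpone injury. Schedule collection before the most sensitive group declines. Analyze rescued homozygotes separately, and accept them as controls only if their signaling, injury, and survival match those of heterozygotes.

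Evidence for this failure is limited, and your pilot may show that your transgene rescues fully.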